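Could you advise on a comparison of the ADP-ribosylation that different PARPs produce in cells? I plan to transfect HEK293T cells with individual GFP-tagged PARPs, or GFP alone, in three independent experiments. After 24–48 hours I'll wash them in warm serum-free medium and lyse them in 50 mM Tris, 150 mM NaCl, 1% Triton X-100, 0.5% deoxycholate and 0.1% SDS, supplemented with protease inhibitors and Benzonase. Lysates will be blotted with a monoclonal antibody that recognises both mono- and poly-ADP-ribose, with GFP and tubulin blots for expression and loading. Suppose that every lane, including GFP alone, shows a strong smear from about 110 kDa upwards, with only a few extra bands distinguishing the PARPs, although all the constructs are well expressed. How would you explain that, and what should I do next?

I'll follow the ADP-ribose from the living cell to the blot. In unstressed cells, most of it sits in NAD+, and endogenous PARP1 is largely idle. Transfection stress could activate some PARP1, but PARG normally clears polymer quickly, so I doubt that explains a strong smear. A warm wash should change little.

At lysis, the nuclei break open and Benzonase cuts the DNA, generating the ends that activate PARP1. The NAD+ is diluted but still available, and I wouldn't trust 0.1% SDS in mixed detergent micelles to stop the enzyme. PARP1 runs at about 116 kDa and modifies itself with chains of varying length, which would give exactly this smear, including with GFP alone.

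Signal can also disappear. PARG and other hydrolases remain active in the lysate, and boiling can strip labile glutamate and aspartate linkages. The blot could therefore lose real PARP-specific bands while gaining artificial ones, with GFP and tubulin looking normal throughout.

My reading is that the smear is mainly PARP1 automodification after lysis, so it doesn't show that the PARPs behave alike. I would make fresh lysates in cold buffer containing roughly 10 µM olaparib and a PARG inhibitor such as PDD00017273, and avoid boiling. I'd first compare GFP-only cells lysed with and without olaparib, alongside direct lysis in strong SDS. If olaparib added only at lysis removes the smear, it formed in the tube. Since olaparib won't block every PARP, I'd confirm the remaining bands using denaturing lysis and catalytically inactive mutants.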